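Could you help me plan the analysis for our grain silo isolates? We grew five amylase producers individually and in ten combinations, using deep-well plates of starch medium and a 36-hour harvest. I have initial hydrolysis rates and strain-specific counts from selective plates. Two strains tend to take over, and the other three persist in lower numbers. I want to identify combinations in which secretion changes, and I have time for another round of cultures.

The natural first move is to calculate activity per cell for each isolate and scale by the mixed counts. Hold off, because enzyme levels can become nearly independent of density. Your three losers might still deliver their full output, making ordinary competition look like induced secretion. Spend the extra round on calibration.

1. Mix monoculture supernatants to check that rates add after dilution. Stop if the enzymes enhance or destroy each other.

2. Grow all five separately, including the dominant pair, to final densities spanning every count you recorded. Keep the starch and 36-hour harvest fixed.

3. Fit both a line through the origin and un/(K + n), where n is density, u is maximal activity and K is the half-saturation density. Let the data decide, as your strains may not saturate.

4. For each combination, add the fitted rates at mixed counts (P) and at solo counts (S). Benchmark both against the simple total of measured monoculture rates.

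5. Report P − S as the abundance effect. Follow up combinations whose observed rate differs from P beyond counting and fitting error, remembering that imperfect calibration can also cause this.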